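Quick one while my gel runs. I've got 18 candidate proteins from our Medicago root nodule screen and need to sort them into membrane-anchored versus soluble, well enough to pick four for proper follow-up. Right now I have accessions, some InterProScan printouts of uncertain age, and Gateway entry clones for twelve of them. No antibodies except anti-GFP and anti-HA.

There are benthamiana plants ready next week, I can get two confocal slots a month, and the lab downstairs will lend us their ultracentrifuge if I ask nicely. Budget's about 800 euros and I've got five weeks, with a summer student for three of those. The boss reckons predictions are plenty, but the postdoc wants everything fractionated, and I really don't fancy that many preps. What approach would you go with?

I'd rerun predictions on all 18, then test only about six. Ignore the printouts, since online InterProScan around 2013 could silently omit helices for sequences identical to UniProt entries, making anchored proteins look soluble. Fetch current sequences, and spend an afternoon running them directly through DeepTMHMM, SignalP 6, TargetP, NetGPI and a lipidation predictor. Compare the ends with legume orthologues, since a wrong gene model easily loses an anchor.

Choose six from your cloned candidates, favouring interesting ones with uncertain calls, and do the LR reactions this week. Put GFP at the C-terminus for proteins with N-terminal targeting signals, at the N-terminus for tail anchors, and after the signal peptide for GPI candidates. Check the entry clones for stop codons first.

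Infiltrate in weeks two to three at an OD600 of about 0.3, alongside free GFP and a membrane marker, and image two to three days later. Freeze spare leaf, and save the second confocal slot for repeats.

Cytosol squeezed against the wall can look like plasma membrane, so have the student fractionate any ambiguous ones in a single run. Spin cleared, detergent-free extracts at 100,000 g for an hour, wash pellets with 0.1 M sodium carbonate, and blot with anti-GFP, which also reveals cleaved tags. That should fit your budget and leave week five spare.

If your four favourites all have clear fresh predictions, your boss is right, and you can confirm during follow-up.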